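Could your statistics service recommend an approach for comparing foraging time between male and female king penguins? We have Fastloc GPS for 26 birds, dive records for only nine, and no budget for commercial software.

We recommend a hidden Markov model in the free R package momentuHMM, checked against your dive records.

1. Regularise all 26 tracks with aniMotum, at roughly hourly steps if fix rates allow, splitting at long gaps.
2. Fit travelling, foraging and resting states from movement alone. Also try splitting foraging into focused and broad search, since a sex that searches more broadly could appear to forage less. If both look coherent on the tracks, use their total.
3. In the nine dive birds, check that foraging matches deep daytime dives (beyond about 50 m) with wiggles, similarly in both sexes.
4. Compare daily foraging hours in glmmTMB, with sex and breeding stage as predictors and bird as a random effect. Report the difference with its confidence interval, alongside trip duration.

King penguins also feed while travelling, so agreement may be poor. If so, call the GPS measure "search time" and present dive-based foraging for the nine as exploratory.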